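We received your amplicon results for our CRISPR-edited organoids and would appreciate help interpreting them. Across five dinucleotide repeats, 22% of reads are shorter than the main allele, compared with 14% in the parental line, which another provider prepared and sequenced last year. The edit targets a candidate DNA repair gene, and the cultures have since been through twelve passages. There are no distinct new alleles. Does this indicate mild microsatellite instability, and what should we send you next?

Not on this evidence. Dinucleotide repeats stutter heavily during PCR, and a different polymerase, cycle number or analysis could explain 14% versus 22%. That holds even if both providers used high fidelity enzymes, since fidelity describes base substitutions and does not predict slippage. The absence of new alleles is reassuring, although bulk cultures can hide instability because individual cells mutate differently.

Please send roughly 200 ng of DNA from each of these, to run together in triplicate with the same polymerase and lot:

1. The parental line, ideally passage matched, will establish baseline stutter.
2. Early and current passages of edited organoids will reveal progressive changes.
3. Around ten single cell clones each from edited and parental cultures will expose hidden alleles.
4. A mismatch repair deficient line, if available, will confirm sensitivity.

Start with the first two, and confirm that the edit disrupts the protein. If the gap disappears, it was technical. More frequent allele shifts in edited clones would support instability.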